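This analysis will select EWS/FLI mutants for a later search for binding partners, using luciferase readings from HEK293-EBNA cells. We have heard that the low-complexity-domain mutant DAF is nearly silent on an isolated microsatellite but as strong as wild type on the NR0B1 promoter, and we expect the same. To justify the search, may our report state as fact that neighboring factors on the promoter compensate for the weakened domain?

The two reporters differ in both core promoter and flanking DNA, so their disagreement cannot identify its cause. Compensation by neighboring factors is possible, but DAF could instead prefer the native core promoter or act through sites outside the repeat. We will score every mutant on both reporters separately. None will be classed as inactive from the repeat alone, or as fully functional from the promoter alone, since DAF is only partly active in sarcoma cells. The report will state the discrepancy as fact and compensation as a hypothesis.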